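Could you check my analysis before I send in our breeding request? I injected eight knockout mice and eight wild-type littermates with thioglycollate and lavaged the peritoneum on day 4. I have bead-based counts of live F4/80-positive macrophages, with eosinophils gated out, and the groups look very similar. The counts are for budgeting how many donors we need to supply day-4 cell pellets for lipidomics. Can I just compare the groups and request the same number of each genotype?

Yes, comparing the counts directly is the right analysis.

Similar day-4 counts become misleading when they are taken as evidence of normal migration, since cells that both arrive and depart slowly could build up to an ordinary total. A claim about movement would need a four-hour LPS-versus-vehicle exit test and a transwell assay. You are budgeting donors, however, so the number of cells recoverable on day 4 is exactly what you need to know, and you have measured it.

Take the natural log of each mouse's count and compare genotypes with a Welch t interval. Exponentiate the difference and its 95% limits to obtain the knockout-to-wild-type yield ratio. If that interval excludes any shortfall large enough to affect your harvest, request equal numbers.

To set the number, divide the cells required by a conservative yield per mouse, allow for purification losses, and round up. Make sure this also leaves enough independent biological replicates for the lipidomics. In your records, describe the finding as day-4 macrophage yield.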